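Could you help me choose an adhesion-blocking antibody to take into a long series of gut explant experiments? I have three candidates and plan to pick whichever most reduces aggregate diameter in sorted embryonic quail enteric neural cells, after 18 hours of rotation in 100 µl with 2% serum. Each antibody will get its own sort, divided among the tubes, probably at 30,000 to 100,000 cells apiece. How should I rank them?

Your ranking will only be useful if the tubes start at equal density. Your range spans 0.3–1.0 million cells/ml. These cells give a fairly steady diameter at 0.17–0.5 million, but at 0.67–1.0 million they form smaller and far more numerous aggregates without any antibody. A weak blocker could win simply by being tested on your best harvest.

1. Count every sort and load 30,000 cells per 100 µl, even when you have plenty left over.
2. Divide each sort among all three antibodies and their isotype controls. If cells are short, pool more guts.
3. Keep the sorting gates, rotation speed and 18-hour endpoint identical, since composition, speed and time also affect size.
4. Average the diameters of compact aggregates in each tube, and divide by the corresponding control mean from that sort.

Dense suspensions may start too many clusters or may exhaust the medium. That question is open, but this plan covers both possibilities. Repeat it over independent sorts, and take the antibody with the consistently lowest ratio into your explants.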